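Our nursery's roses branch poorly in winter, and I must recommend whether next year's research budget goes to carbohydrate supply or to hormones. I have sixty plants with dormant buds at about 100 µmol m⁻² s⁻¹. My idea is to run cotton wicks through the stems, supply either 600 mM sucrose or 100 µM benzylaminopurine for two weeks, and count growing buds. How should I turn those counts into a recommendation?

A quick comparison could favor hormones simply because much of the sugar never entered the plant. Dilute benzylaminopurine travels well by wick, but sucrose at 300 mM or more can crystallize on the cotton, even under a cover. Diluting it would leave your question about abundant sugar unanswered, so change how it gets in.

1. Dissolve sucrose at 205 g/L and secure a full 1.5 mL tube next to the leaf at each target node.
2. Strip that leaf to the two leaflets closest to the stem. Cut the end of the rachis, its central stalk, and submerge it immediately to limit air entry.
3. Top up so the end never emerges. After seven days, cut off 0.5 cm to expose a fresh surface and return it straight to the liquid. Do this sooner if the tube's weight loss drops to that of an evaporation blank.
4. Keep the hormone on wicks, using a 0.5 mm hole about 5 mm below the node. It doubles as your positive control.
5. Give each route a mannitol control at its own osmolarity. Judge each treatment against that control, because the injuries differ.
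6. In spare plants, make 3% of the sucrose ¹³C-sucrose. Collect the bud-bearing internode and those on either side after four and eight days. Convert the ¹³C:¹²C ratio, R, using δ¹³C (‰) = (R/0.0112372 − 1) × 1000. Values above those of water-fed plants show arrival in the stem. Analyze buds too if you want to show that they imported it.
7. Check uptake again near day fourteen. The evidence covers just one cultivar and does not establish delivery that late.

If sugar demonstrably arrives and only the hormone releases buds, you have grounds to prioritize hormones at your winter light level. If the label is missing, fix delivery before allocating the money.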